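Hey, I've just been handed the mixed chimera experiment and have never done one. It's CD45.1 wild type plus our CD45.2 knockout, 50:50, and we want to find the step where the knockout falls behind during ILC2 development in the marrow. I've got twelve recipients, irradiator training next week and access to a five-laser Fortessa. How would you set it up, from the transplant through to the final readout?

I'd give six recipients knockout plus CD45.1 marrow, and six wild-type littermate plus CD45.1 marrow to control for strain bias.

1. Use CD45.1/2 hosts if possible, to distinguish surviving host cells.
2. Give two 5.5 Gy doses three to four hours apart, subject to your approved protocol.
3. Check the 50:50 mix by flow, then inject five million cells intravenously within 24 hours.
4. Monitor weights closely for two weeks, with antibiotics per facility policy.
5. Bleed at six weeks and harvest at twelve to sixteen.
6. Stain for viability, lineage, CD45.1, CD45.2, Kit, Sca-1, CD127, Flt3, α4β7, PD-1, IL-18Rα, IL17RB and ST2. Rehearse beforehand, acquiring several million events.
7. Find ILC progenitors and committed precursors within Lin⁻ CD127⁺ Flt3⁻ ST2⁻ IL-18Rα⁺ cells. Don't gate on α4β7, which falls as IL17RB appears, or you'll undercount late precursors.

Normalise knockout chimerism to each mouse's Lin⁻ Sca-1⁺ Kit⁺ cells across lymphoid progenitors, PD-1⁺ IL17RB⁻ ILC progenitors, early (PD-1⁺ IL17RB⁺) and late (PD-1⁻ IL17RB⁺) committed precursors, and ST2⁺ ILC2s. The first drop relative to controls marks your step.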